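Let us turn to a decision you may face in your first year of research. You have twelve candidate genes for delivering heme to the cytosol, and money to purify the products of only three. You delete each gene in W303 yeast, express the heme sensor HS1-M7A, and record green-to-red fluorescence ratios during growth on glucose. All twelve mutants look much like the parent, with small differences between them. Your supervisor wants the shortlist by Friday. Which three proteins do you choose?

Choose none yet, because your sensor probably started empty. M7A's textbook occupancy of 20-50% belongs to S288C strains, whose HAP1 gene is defective. W303 has functional Hap1 and much less free heme, although it is perfectly healthy. A true delivery defect can therefore go unseen, and you would be ranking noise. Remeasure with the tighter-binding HS1, which should start near 70%. That estimate is thinly supported, so check both sensors in your parent against heme-depleted and hemin-saturated controls. Then shortlist the deletions that lower HS1 occupancy most.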